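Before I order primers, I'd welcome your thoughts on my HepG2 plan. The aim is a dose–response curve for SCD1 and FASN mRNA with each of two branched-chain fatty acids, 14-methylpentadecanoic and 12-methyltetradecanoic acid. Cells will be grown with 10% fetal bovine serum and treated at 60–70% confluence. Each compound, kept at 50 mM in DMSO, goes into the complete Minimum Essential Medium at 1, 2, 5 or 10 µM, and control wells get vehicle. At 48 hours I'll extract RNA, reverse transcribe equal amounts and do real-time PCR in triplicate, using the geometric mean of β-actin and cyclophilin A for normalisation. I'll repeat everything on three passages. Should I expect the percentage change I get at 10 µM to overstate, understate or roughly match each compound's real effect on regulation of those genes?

What I'd be measuring is SCD1 and FASN mRNA relative to two reference transcripts in the cells still attached at 48 hours. Could that ratio move with no specific regulation at all? Injured cells could reduce lipogenic transcription or shift β-actin, so I need to size up toxicity.

The top dose is a 5,000-fold dilution, giving 0.02% DMSO, far below the roughly 0.5–1% where HepG2 cells start to be affected, and the vehicle wells share it. Saturated fatty acids generally injure these cells at around a hundred micromolar or more. Here, 10 µM meets roughly 30–40 µM serum albumin, with several binding sites per molecule, leaving very little free. Equal RNA input and normalisation would also absorb modest differences in cell number. If the compounds had no regulatory effect, I'd expect flat curves.

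Could albumin hide a response? It lowers the free concentration, but bound fatty acid exchanges readily and still reaches cells, as it does in blood. That affects comparisons of potency with serum-free experiments without distorting the change measured here.

I'd expect your percentage change to roughly match each compound's real effect on these transcripts at a nominal 10 µM in 10% serum after 48 hours. Keep DMSO at 0.02% throughout, and order the primers.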